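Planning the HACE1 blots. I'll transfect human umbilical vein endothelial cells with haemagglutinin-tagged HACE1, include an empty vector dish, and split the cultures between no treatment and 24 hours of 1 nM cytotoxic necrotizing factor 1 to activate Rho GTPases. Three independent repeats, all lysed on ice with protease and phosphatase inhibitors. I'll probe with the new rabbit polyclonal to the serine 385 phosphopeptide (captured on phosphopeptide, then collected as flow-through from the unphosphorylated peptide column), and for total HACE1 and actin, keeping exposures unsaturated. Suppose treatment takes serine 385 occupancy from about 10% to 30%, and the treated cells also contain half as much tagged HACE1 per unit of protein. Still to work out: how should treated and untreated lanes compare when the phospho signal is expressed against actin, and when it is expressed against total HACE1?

The phospho signal depends on both the amount of HACE1 and its occupancy. Untreated cells give 1 × 0.10 = 0.10 units, and treated cells give 0.5 × 0.30 = 0.15.

Antibody binding to unphosphorylated HACE1 would compress the difference. Erasing the increase against actin would require about 9% cross-reactivity per molecule, whereas 1% would only lower it to about 1.4-fold. Capture on phosphopeptide followed by depletion on unphosphorylated peptide removes precisely those antibodies, so substantial cross-reactivity is unlikely. Recognition of another phosphosite would probably require a similar surrounding sequence, and the empty vector lane helps to identify unrelated bands.

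The treatment also promotes actin polymerization, so mild detergent lysis and clearing could leave more actin in the pellet. Treated lanes would have to lose a third of their actin to turn 1.5-fold into 2.25-fold. A shift that large is not the likeliest outcome, would be visible at equal protein loading, and would not affect the ratio to total HACE1. Cold lysis with inhibitors should preserve phosphorylation, and the haemagglutinin tag is identical in both conditions.

Treated lanes should therefore show about 1.5 times the untreated phospho signal against actin, and about 3 times against total HACE1, assuming the tagged protein dominates that band. Total HACE1 against actin should fall to about 0.5. The threefold figure reports the change in occupancy, while the 1.5-fold figure reports the amount of phosphorylated HACE1 per unit of cell protein.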